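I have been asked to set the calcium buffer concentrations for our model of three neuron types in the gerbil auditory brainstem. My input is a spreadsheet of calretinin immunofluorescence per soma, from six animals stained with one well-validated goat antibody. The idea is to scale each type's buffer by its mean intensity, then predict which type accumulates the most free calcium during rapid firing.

Staining reports accessible epitope, and accessibility can vary between cell types even with a perfectly specific antibody. My buffer values, and hence my predictions, could be in the wrong order. I can't tell how likely that is without checking.

Before fitting anything, I'll request co-staining with another host's antibody against a different calretinin epitope, then calculate the between-type ratios with each. If the directions match and the discrepancies are small beside the differences, I'll use that order, keeping the exact scaling provisional. Otherwise, I won't average them. Those parameters stay open until we measure abundance independently.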